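When does a marker stop telling you what a cell is? O4 normally identifies the lineage that makes myelin in the brain. But give rat fat stromal cells the single factor Sox10, and they display O4 without fully converting. Count those cells and you overrate your reprogramming. The marker earned its reputation in a setting that never included them, and any marker can have that weakness.

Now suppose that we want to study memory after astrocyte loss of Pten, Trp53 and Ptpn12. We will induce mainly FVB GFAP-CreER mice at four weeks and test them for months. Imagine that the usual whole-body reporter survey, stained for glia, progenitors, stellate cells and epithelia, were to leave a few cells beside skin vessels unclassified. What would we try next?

Notice that we are letting one promoter decide which cells change, then checking it only against our expectations. Such a check can never name an unexpected population. GFAP is our O4, and those leftover cells could be our impostors. Call them Schwann cells, and we underestimate the driver's reach. There is a difference, though. You can rescore a culture, but you cannot restore deleted genes, so we need the answer before committing the cohort.

The analogy won't tell you which lineage to try. You have to know that one GFAP-CreER line reaches a small fraction of skin endothelium. With Pten and Trp53 gone, those vessels show no lesions. Remove Ptpn12 too, and almost all the mice develop angiosarcomas, which could end our memory tests early.

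So stain next for CD31. Take skin from the head, feet and perianal region of induced and uninduced reporters. Go vessel by vessel looking for rare labeled cells, and use confocal stacks with nuclear ERG staining to separate endothelium from its neighbors.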